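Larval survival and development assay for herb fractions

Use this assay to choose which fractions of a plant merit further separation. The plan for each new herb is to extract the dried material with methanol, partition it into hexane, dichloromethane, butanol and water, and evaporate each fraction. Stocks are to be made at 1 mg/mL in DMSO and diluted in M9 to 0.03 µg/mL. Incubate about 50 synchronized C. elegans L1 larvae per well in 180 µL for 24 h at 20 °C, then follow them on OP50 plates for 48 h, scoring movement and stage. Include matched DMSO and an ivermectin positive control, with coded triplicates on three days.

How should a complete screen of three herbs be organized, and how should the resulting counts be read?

Residual butanol or hexane could harm larvae in sufficient quantity, but evaporation is followed by a roughly 33,000-fold dilution. Even a residue consisting entirely of solvent would give only 0.03 µg/mL, far below toxic levels. DMSO, at 0.003%, is also negligible.

M9 without food holds L1 larvae in reversible arrest. They tolerate a day of this well, and controls share it, so staging measures development after exposure. Plastic can retain larvae and absorb some of the 5.4 ng of extract per well. Counting larvae after transfer handles the first loss, while the second could weaken a hit but would not create one.

Run all twelve fractions plus DMSO and ivermectin in coded triplicate on each day, giving 42 wells and about 2,100 larvae daily, or 126 wells overall. Express survival relative to larvae transferred, and stage relative to survivors, using touch to check immobile animals, which may be paralysed. Vehicle larvae should be mostly around L4 after 48 hours on food, and ivermectin should clearly impair movement or development. Compare each fraction with that day's vehicle, and advance those that reduce survival or delay development on all three days, attributing the effect to extracted material. A negative means only inactivity at this very low dose, so retest at higher concentrations before discarding a herb.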